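What does an enzyme do besides the job it was given? Crystallographers fuse a peptide to a binding protein and supply a kinase to phosphorylate it. The kinase probably also phosphorylates the connecting linker, which can then occupy the binding groove and be mistaken for the peptide. Reactive treatments reach any susceptible group, and their extra products invite misidentification.

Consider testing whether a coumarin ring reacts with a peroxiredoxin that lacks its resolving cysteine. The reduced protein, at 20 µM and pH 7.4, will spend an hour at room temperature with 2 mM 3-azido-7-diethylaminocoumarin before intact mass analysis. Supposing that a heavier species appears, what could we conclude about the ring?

Here too, the mixture offers more reactions than the one under study. The azide corresponds to the overlooked linker, a second place where chemistry can occur, and the enzyme supplies an unusually reactive thiol. Crediting the heavier species to the ring would overstate the ring's reactivity.

At millimolar concentration, this azide can modify that thiol within the hour, without copper or alkyne. Nitrogen leaves and a sulfenamide remains, at 258.28 − 28.01 = +230.27 Da. Reaction with the ring itself would retain the azide and appear near +256 Da. Extend the deconvolution below the parent mass too, because a sulfur-loss species can appear at −32.06 Da. Compare vehicle-only and thiol-blocked protein, which should lack both the +230 and −32 Da peaks. Then test the ring by repeating the incubation with the corresponding aminocoumarin.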